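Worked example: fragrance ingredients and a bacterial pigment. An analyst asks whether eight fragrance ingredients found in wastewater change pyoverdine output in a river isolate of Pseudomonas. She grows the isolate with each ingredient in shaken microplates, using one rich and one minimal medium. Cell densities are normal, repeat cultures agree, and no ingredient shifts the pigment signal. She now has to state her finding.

Every culture grew in a well. Wells can restrict pyoverdine output, possibly through poor aeration, and so mask even strong inhibition in both media. How commonly this occurs is unknown.

Before declaring the ingredients inactive, retest all eight in flasks filled to one-tenth of capacity at about 180 rpm, beside matched plates. Use the highest screened dose permitting normal growth and at least three biological replicates. Divide blank-corrected signal by density, then calculate treated/solvent-control ratios with confidence intervals within each format. Report no substantial effect only if both exclude a meaningful change. Without flasks, confine the finding to microplate cultures.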